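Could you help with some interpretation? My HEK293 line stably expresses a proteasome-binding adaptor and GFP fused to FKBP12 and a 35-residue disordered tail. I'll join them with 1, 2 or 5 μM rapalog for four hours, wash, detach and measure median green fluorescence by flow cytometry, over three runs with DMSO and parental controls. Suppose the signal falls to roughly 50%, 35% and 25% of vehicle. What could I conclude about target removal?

The first comparison to make is between removal and reduced synthesis, since micromolar rapalog can inhibit mTOR somewhat. If your reporter has a half-life of roughly a day, even stopping translation completely would cost only about 10% in four hours. If the tail shortened that to six hours, a generous 30% cut in translation would still cost only about 10%. Neither approaches your 50 to 75% loss.

Saturation could also matter, because excess dimerizer can occupy the partners separately, and abundant target could overload the adaptor. However, the response is still deepening at 5 μM, and cooperative binding in FKBP-rapalog-FRB complexes works against separate occupancy. Proteasomes should have room too: roughly a million per cell, each taking minutes per substrate, could process tens of millions of molecules in four hours, against perhaps a few million reporters.

Recovery during harvesting should be small. The complex dissociates slowly, and replacing GFP requires hours of synthesis, compared with roughly half an hour of handling. Keeping the cells cold makes this negligible.

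You could conclude that rapalog causes dose-dependent depletion of about 50%, 65% and 75% of the fluorescent target in a typical cell, once parental background is subtracted, most likely through the intended proteasomal degradation. Assuming exponential decline, that gives rough net half-times of 4, 2.6 and 2 hours. These are net losses despite continuing synthesis, and 25% need not be the floor. Rescue by bortezomib and an anti-GFP blot would confirm proteasome dependence and loss of the whole protein.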